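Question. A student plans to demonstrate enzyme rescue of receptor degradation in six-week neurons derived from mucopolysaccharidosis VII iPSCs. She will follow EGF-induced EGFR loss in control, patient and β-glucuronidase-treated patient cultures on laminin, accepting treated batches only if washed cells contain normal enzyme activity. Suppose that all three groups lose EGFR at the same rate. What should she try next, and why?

Model answer. Poor enzyme delivery would be most people's first suspect, but the activity requirement already screens for that.

The weakness of the design is that a single marker represents a system with several pathways. Disappearance of any cargo requires entry, sorting, transport and destruction, and different cargoes accomplish these by different means. A marker that bypasses the damaged step looks healthy, and therefore cannot improve when the damage is mended.

Here EGFR may be such a marker. She risks two false negatives at once: that the disease spares receptor degradation, and that treatment does nothing for it. Which other cargo to try cannot be deduced, but there is a known candidate. MPS VII neurons that degrade EGFR normally can fail to degrade the coxsackievirus and adenovirus receptor (CAR), and enzyme restores its loss. CAR's dependence on lipid rafts may explain this, although that is unproven and generality across patients is unknown.

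She should therefore test CAR beside EGFR in all three groups. She should stay with neurons, since patient progenitors degrade both normally. To trigger CAR uptake, she should bind recombinant canine adenovirus type 2 fiber knob protein at 200 ng/mL for 15 minutes at 4°C, then change to ligand-free medium at 37°C. Harvests at 0, 0.5 and 2 hours are a starting point, to be adjusted until control neurons clearly lose CAR. Persistence in patient neurons, with loss restored by enzyme, would demonstrate a cargo-selective defect and its rescue.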